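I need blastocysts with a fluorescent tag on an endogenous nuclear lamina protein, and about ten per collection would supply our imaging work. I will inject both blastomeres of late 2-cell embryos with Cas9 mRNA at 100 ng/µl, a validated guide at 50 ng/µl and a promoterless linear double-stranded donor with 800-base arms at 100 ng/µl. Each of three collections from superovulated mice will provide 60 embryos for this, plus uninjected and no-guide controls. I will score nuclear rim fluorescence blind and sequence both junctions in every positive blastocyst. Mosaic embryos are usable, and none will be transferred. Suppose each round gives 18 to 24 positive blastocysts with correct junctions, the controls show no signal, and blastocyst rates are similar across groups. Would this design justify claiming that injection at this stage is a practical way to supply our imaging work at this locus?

I need about ten usable blastocysts per collection, and the poorest round gives eighteen. That is a yield of 30 to 40% of the sixty embryos I start with, so any that lyse, arrest or fail to integrate the donor are already paid for in the figure. Similar blastocyst rates across groups also argue against appreciable harm from the injection or the cutting.

Could the fluorescence be something other than the intended tag? A linear donor can integrate at random, and even a promoterless one occasionally lands in an expressed gene. That would rarely produce a nuclear rim, however, and it would not produce correct junctions on both sides of my locus. The dark no-guide controls argue against expression from the donor alone, and blind scoring keeps my hopes out of the borderline calls. Junction sequencing does not describe every allele in every cell, but together with the localisation it is strong evidence that the endogenous protein is tagged.

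Injecting at the 2-cell stage will often give embryos in which only some cells carry the tag. That would matter if I needed uniform labelling or germline transmission, but mosaics serve this imaging and nothing will be transferred. I might overlook an embryo with only a few faint cells, which would merely make my yield conservative. I am also scoring at the very stage I will use, so I am assuming nothing about later development.

Three collections cannot guarantee that a future one will never fall short. Still, at a rate near 35%, sixty embryos should give about 21 positives with a sampling standard deviation near four, which leaves considerable room for a bad day. I would need a comparison with zygotes to call this stage better, but calling it practical requires only that it meets our demand.

On those results I would confidently make the claim for this locus and start supplying the imaging work with the protocol unchanged.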